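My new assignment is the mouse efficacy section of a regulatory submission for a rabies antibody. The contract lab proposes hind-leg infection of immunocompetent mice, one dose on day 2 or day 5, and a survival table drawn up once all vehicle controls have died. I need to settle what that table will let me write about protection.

I could write only that treated mice outlived controls. With some lyssaviruses, a single dose can leave immunocompetent mice looking healthy, even on early brain scans, yet they die weeks later. That table could therefore pass off postponed deaths as cures. Since findings vary by laboratory, I need evidence on our own regimen: weights and clinical signs to about day 100, with each dosing group's final survival shown beside its survival at the last control death. I will request the extension today and base the protection claim on the final column.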